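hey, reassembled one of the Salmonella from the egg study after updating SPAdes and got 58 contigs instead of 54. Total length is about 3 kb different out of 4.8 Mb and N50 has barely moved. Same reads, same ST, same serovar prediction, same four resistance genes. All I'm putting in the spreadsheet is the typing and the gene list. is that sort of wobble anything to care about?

No, that's normal between SPAdes versions. Small changes in how repeats and low-coverage sequence are handled move a few contig breaks, and 3 kb is only about 0.06% of your genome. The ST, serovar and gene list all agree, so go ahead and put them in the spreadsheet. Just note which SPAdes version produced the assembly you keep. There's no need to redo the other isolates over this.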